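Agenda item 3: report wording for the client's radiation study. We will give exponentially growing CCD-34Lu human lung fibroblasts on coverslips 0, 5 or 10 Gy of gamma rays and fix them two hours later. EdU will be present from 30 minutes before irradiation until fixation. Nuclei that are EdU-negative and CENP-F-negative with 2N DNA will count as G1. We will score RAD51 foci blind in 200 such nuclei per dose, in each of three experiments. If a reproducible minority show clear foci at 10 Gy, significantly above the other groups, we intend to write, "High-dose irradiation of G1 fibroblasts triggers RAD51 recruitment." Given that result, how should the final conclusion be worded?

The proposed sentence makes two claims: that radiation induced the foci, and that the responding cells were in G1 when irradiated. Blind scoring, unirradiated controls and three experiments support the first. The second depends on what the markers reveal about events two hours before fixation.

S-phase contamination is the obvious concern, since replicating cells readily form RAD51 foci. However, EdU was available for 30 minutes before any radiation-induced slowing of synthesis, and remained available to label later entrants. Cells arrested in G2 are excluded by both CENP-F and DNA content. Neither group is likely to explain the result.

A cell irradiated during mitosis is different. It finished replication before EdU was added, has passed the G2 checkpoint, and can divide and degrade CENP-F within about the time allowed. Its daughters then satisfy all three criteria without having been irradiated in G1. If 2% of cells are mitotic and 60% are in G1, such daughters could supply up to about 6% of the gate, or twelve nuclei per 200. That is enough to constitute a reproducible minority.

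Against this, heavy damage can delay mitotic exit, and RAD51 loading is suppressed during mitosis. Yet cells already near anaphase will still divide, and breaks processed during mitosis could load RAD51 afterwards. Dose dependence does not separate the explanations, because both involve more breaks at 10 Gy, and each replicate would contain a similar mitotic fraction. The design therefore establishes phase at fixation only.

The report should read: "Two hours after 10 Gy, RAD51 foci were significantly more frequent in fibroblasts classified as G1 at fixation, occurring in a minority of these nuclei. The positive cells may include daughters of cells irradiated during mitosis." Confidence in this observation is high, while the mitotic contribution remains a plausible but unproven risk.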